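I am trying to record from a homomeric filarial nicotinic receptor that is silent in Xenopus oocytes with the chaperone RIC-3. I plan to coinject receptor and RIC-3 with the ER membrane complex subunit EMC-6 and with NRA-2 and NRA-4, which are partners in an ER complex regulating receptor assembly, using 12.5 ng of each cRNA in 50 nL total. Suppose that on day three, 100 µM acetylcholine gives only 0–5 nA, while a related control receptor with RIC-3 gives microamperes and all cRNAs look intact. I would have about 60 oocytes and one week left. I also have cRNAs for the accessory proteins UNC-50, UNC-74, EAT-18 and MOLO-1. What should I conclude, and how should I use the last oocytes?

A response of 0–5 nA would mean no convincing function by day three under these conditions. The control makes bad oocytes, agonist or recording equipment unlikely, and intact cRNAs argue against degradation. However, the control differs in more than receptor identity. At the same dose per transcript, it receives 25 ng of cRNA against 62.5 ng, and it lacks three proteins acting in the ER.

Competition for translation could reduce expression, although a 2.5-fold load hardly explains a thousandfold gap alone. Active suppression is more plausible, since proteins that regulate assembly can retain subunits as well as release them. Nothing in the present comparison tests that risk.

What, then, does the silence say about each helper? It would exclude all three only if adding a protein could never do harm. Yet one might rescue the receptor while another holds its subunits in the ER. Even the partnership of NRA-2 and NRA-4 gives no assurance, since a complex that regulates assembly could become more restrictive when both members are overexpressed. Only the mixture has failed, and its members remain untested individually.

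Longer incubation would leave any interference in place. Adding the four spare cRNAs would do the same while raising the load to 112.5 ng, and nothing in the result favours them over the original candidates. Splitting the pool removes interference among the three and also lowers the load to 37.5 ng.

Inject four groups of 15 oocytes now, giving one receptor plus RIC-3 and the others that baseline plus NRA-2 alone, NRA-4 alone or EMC-6 alone. Keep 12.5 ng of each cRNA in 50 nL. Compare all groups with 100 µM acetylcholine on day three, and read survivors again around day five in case expression is slow. Rescue is not assured, but repeatable currents above baseline, however small, would identify a helper worth confirming in a later batch.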